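A cell biologist naturally takes rising electrical resistance across a sheet of gut cells to mean tighter seals. But live yeast, harmless or otherwise, raise the reading for about six hours, possibly just by settling on the sheet. The seals may even be opening underneath.

A plant breeder similarly credits a division-blocking drug with every shoot whose chromosomes have doubled. Yet stem pieces shaken in medium with solvent alone can yield such shoots, perhaps through stress. Only the excess belongs to the drug.

In each case, introducing an agent has consequences apart from the action being studied, and an untreated control lumps them together.

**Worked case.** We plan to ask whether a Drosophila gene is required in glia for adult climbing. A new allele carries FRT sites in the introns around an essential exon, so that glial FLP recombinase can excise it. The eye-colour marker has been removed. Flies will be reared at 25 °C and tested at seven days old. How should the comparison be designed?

Excision corresponds to the drug, and the FRT insertions to the shaking or the settled yeast. If insertion harms the gene, homozygotes are impaired in neurons and muscle too, while heterozygous controls are protected by an untouched copy. Poor climbing would be wrongly assigned to glia. With yeast, one changes the readout, but that cannot help here, because the climbing defect would be real. We need the breeder's matched control.

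In mice, a floxed allele can act almost as a null without Cre, even with intronic sites, no cassette and no significant qPCR change. That is grounds for checking an FRT allele, though no proof against it. Test heterozygotes and homozygotes, each with and without FLP, on one genetic background, and stain their brains for the protein. If FLP-negative homozygotes stain and climb normally, an FLP-dependent defect supports a glial requirement. If they are partly impaired, credit excision only with the additional loss. If they match the conditional mutants, the site of action remains unknown.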